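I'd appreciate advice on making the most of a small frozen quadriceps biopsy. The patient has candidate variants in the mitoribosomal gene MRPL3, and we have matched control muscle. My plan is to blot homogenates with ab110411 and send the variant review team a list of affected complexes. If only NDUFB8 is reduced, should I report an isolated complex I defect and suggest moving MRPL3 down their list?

That blot would leave complex IV unresolved. In MRPL42-deficient skin fibroblasts, the cocktail's only complex IV marker, MT-CO2, appears normal although the complex is deficient and nuclear-encoded COX4 is low. It isn't established how often this happens in muscle, or whether COX4 is more sensitive there, so reserve tissue for complex IV enzyme activity first. Then blot COX4 from the same homogenates, on a separate membrane to avoid nearby NDUFB8. Compare its patient-to-control ratio with MT-CO2's, using linear-range signals corrected for total protein. Keep MRPL3 at its present rank while you obtain both measurements.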